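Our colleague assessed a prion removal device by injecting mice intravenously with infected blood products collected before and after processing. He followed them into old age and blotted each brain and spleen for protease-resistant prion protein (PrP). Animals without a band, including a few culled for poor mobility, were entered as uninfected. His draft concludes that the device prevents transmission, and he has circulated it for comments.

The draft supports only a claim about blot-positive disease. Blood recipients can harbour PrP deposits restricted to the spinal cord, which even cord blots can miss. Others have transmissible neurological disease without detectable abnormal PrP. Since these presentations are relatively commoner with plasma than buffy coat, processing blood might change how infection looks without preventing it.

The essential revision is PrP immunohistochemistry on cervical, thoracic and lumbar cord, alongside brain and spleen. This must include healthy survivors, although how often they carry deposits may depend on donor species. A blinded reader should also grade vacuolation against equally old recipients of uninfected blood.

He should then reclassify the animals. Specific deposits or bands establish infection. Unexplained neurological signs or excess lesions alone make a suspected case, which may describe his mobility culls. "No infection detected" requires that signs, lesions and abnormal PrP all be absent. If cords were discarded, otherwise negative animals are indeterminate.

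Finally, he should tabulate one minus the processed-to-unprocessed attack rate ratio, with confidence intervals, for blot positives, all infections, and infections plus suspects. Declining protection across those columns would suggest breakthrough.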